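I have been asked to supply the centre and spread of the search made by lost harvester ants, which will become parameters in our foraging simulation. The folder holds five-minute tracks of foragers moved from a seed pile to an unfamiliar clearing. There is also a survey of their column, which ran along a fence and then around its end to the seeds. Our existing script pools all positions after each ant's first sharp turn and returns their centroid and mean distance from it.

Both parameters depend on where I say search starts. This column had a bend, so the first turn could be the ant taking up the second leg, which can happen without scent or landmarks. Pooling that directed walk would pull my centroid back along the route and probably inflate the spread.

1. I will take each leg's inbound bearing, length and width from the survey, giving the bearing a tolerance of ±arctan(half-width/length). Sliding the map until capture and release points coincide gives me the fictive bend and nest.

2. I will break the full tracks wherever a turn exceeds 60° and holds for 20 cm or more, measuring every heading from its segment's beginning.

3. The decisive step is testing the segments in order across ants. I will use Rayleigh's Z = nr², with n ants and mean resultant length r. Uniform headings make a segment a candidate for search, provided I have enough ants to detect direction.

4. Where headings cluster, I will check the mean's 95% confidence interval against both legs, the bend, the nest and the release point. An inner-leg match suggests retracing, a return towards release suggests backtracking, and no match remains unexplained. I won't reject retracing because the first run covers only 40–80% of the outer leg.

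5. From each turning point, I will compute the nest bearing as atan2(eastward offset, northward offset) and compare it with the actual heading in a paired circular test. That separates following the leg from aiming home.

6. If the simulation needs a trigger, we need two more groups before displacement. One gets 20 seconds at the bend without walking there, and the other walks the outer leg's first half twice. Switching only in the latter implicates path integration.

Then I will calculate centre and spread from the first undirected segment onwards. The evidence for switching comes from one species, so if our second segments already scatter, the script's cutoff can stay.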